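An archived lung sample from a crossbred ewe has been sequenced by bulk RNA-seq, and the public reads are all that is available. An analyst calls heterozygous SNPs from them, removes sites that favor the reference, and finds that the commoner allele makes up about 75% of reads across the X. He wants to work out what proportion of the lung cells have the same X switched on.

Nothing here establishes that the reads represent one genotype. In a pure sample, a fraction p of cells using one X gives allele fractions p or 1 − p, while autosomes stay near 0.5. Now suppose homozygous material contributes a share m of an unskewed sample's reads. The major fraction becomes (1 − m)/2 + m, or 0.75 when m = 0.5. Such mixing, one possible cause, also shifts autosomes and survives reference filtering.

Therefore, run identical calling, filtering and fitting on two X-sized autosomes, folding reference fractions as max(r, 1 − r). Reject the sample if either estimate reaches 0.60. Otherwise, p is approximately 0.75.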